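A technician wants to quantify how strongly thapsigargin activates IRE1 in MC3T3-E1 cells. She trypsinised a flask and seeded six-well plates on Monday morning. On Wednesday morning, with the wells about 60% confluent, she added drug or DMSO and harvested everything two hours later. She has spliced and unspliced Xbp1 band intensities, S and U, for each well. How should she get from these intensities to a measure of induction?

Each transcript contributes to one of two bands, so the spliced fraction is f = S/(S + U). That fraction reflects resting activity, drug treatment and any response to recent replating. In this line, spreading after passage induces splicing, with or without trypsin, that peaks near six hours and subsides by 24 hours. It would therefore inflate a same-day control.

These cells had 48 hours before dosing, so that contribution is gone and DMSO represents rest. She can calculate induction as f(drug)/f(DMSO) in the usual way, reporting both fractions alongside it.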